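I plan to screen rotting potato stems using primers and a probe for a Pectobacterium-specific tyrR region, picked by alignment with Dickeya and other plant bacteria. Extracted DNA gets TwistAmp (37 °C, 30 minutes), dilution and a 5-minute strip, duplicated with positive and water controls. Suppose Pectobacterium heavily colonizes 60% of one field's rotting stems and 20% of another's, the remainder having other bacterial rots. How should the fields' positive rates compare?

I'll start with how much target reaches the reaction. A heavily colonized stem might carry roughly 10⁷ to 10⁹ cells per gram. Extracting 100 mg into 100 µL and using 1 µL gives about 10⁴ to 10⁶ copies before losses, against a typical RPA requirement of tens to hundreds. Even losing 90% to poor recovery or inhibition leaves a margin, and 30 minutes is ample. Dilution before the strip guards against excess product overwhelming it.

My main question is whether the other rots could also give a line. Dickeya could be just as abundant, and RPA tolerates scattered mismatches. However, the region was chosen against Dickeya, and a proper signal needs both primers to amplify and the internal probe to recognise the product. That makes widespread cross-reaction unlikely. If a fraction f of the other rots reacted, the rates would be 60 + 40f and 20 + 80f percent. A 5% cross-reaction rate gives 62% and 24%, and it would take 50% to halve the gap. A Dickeya DNA control would check this directly, which water cannot do.

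I also wonder about small amounts of Pectobacterium in stems rotted by something else. An endpoint strip saturates, so it could score these like heavy infections. That may add some positives, especially in the second field, but secondary colonization would have to be common to obscure a 40-point difference, and nothing given suggests that.

I expect positive rates near 60% and 20%, about threefold higher in the first field, with any mixed infections narrowing the ratio somewhat. Those figures describe the share of rotting stems containing detectable Pectobacterium, and the assay should distinguish the fields clearly.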